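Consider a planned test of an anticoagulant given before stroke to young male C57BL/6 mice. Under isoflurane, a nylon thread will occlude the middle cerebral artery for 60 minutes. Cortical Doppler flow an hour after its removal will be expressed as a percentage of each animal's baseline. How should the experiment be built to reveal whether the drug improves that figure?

The measured benefit is treated recovery minus control recovery, C. A drug that fully restores baseline therefore gains 100 − C points. Bare nylon gives a C near 85, leaving about 15 points, which animal variation can obscure. Collagen-coated nylon brings C to about a third of baseline, leaving over four times the room. That deficit is at least partly preventable, as cathepsin G inhibition beforehand improves reflow. So plan care for roughly doubled infarcts, and coat heat-blunted 6-0 threads with about 5 µg of collagen by repeatedly dipping them in a 1 mg/ml suspension and air-drying.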